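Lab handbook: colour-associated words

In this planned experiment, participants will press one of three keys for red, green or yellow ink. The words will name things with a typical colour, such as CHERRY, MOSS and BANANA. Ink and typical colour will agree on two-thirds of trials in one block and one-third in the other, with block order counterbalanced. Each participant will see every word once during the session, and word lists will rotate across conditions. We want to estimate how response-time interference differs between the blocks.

1. Recall when word history matters. In first blocks of three-colour keypress Stroop tasks, adjusting for whether a word required the same response last time removes the block difference. Labs differ on this, so designs with recurring words need their own check.
2. Omit that adjustment here, because each word appears once and has no earlier response to match.
3. Apply the usual error exclusions and fit a multilevel response-time model of `congruency * block_type`, because its interaction measures the difference we want.
4. Report that interaction with its confidence interval.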